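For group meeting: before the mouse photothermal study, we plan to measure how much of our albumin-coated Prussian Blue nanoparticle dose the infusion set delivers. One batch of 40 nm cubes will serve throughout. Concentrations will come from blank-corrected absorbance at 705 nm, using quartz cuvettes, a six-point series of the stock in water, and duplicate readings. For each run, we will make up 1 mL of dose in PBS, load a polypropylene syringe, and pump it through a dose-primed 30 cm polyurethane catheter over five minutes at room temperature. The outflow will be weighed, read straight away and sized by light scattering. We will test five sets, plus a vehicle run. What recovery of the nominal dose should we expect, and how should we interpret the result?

Our most obvious loss would be dead volume, since a 30 cm catheter with a bore of, say, 0.5 mm holds about 60 µL. Priming with dose takes care of that, although if the prime comes out of our 1 mL, we will have correspondingly less to deliver. Weighing will reveal this, along with any leak or pump error.

Could the particles stick to the walls? We have roughly ten to fifteen square centimetres of plastic, but contact is brief, and albumin-coated, negatively charged particles should adhere poorly. At concentrations useful for photothermal work, we would probably lose a few percent at most. Settling of 40 nm cubes is negligible in five minutes, and light scattering should catch substantial salt-induced aggregation. Leachables are unlikely to absorb at 705 nm, and our vehicle run covers them anyway.

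We are less comfortable with standards in water and a dose in PBS. Prussian Blue is slowly attacked at pH 7.4, as hydroxide and phosphate draw iron out of the lattice, and albumin does not seal the surface. The blue colour could therefore fade while every particle passes through. We would expect little change over minutes, but the rate depends on the preparation, and the clock starts at dilution. Neither a blank nor an unchanged diameter would exclude fading, and all five sets could agree on a loss that we would wrongly blame on the tubing.

So we will go ahead, expecting roughly 95 to 100% recovery after accounting for priming, and keep an unpumped portion of each PBS dose to read alongside its outflow. The outflow-to-reference concentration ratio, multiplied by the fraction of intended volume collected, gives us delivery by the set. If both samples read equally below nominal, we should attribute that shortfall to the buffer or dose preparation.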